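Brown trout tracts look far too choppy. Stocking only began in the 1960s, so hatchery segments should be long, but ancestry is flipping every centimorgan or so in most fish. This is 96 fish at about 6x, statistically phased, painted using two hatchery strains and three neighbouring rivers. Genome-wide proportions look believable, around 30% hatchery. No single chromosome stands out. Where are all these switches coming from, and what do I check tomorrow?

Most of those switches are probably genotype and phasing errors, since 96 fish at 6x give imperfect haplotypes and the painter explains mismatches by changing ancestry. With at most 15 to 20 generations of stocking and 30% hatchery ancestry, hatchery tracts should average roughly 7 to 10 cM or longer. Genome-wide proportions can survive this noise quite well.

Tomorrow, I'd take one chromosome and work through these in order.

1. Plot each fish's summed hatchery dosage beside its two haplotypes. If the haplotypes flip in mirror image while dosage stays at one, it's phasing. Use dosages or a painter that corrects phase, such as MOSAIC. If dosage also jumps, keep going.

2. Check the settings, which takes minutes. Confirm Morgans versus centimorgans, and fix the admixture time at about 15 generations, since a freely estimated date can climb to fit the noise.

3. Plot switches per fish against depth. More switches in shallower fish points to miscalled heterozygotes. Refine calls from genotype likelihoods, for example with Beagle 4.1, and allow around 1 to 2% error in the painter. Remove sites with excess depth or heterozygosity too, because salmonid duplicated regions produce false SNPs.

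4. Paint some reference fish, holding each out of its panel. Long hatchery blocks in river fish suggest those rivers were stocked too, so remove those individuals. Flickering throughout suggests the panels are too small or too similar, so add fish, ideally from unstocked reaches or old scale collections. Also sum the five panels into hatchery and wild before counting, as switches between similar rivers mean little.

If it stays choppy, run Ancestry_HMM on read counts at ancestry informative SNPs, pruned for LD within the references. It needs neither phasing nor hard genotype calls, so it suits 6x data well. Avoid simply merging away the short tracts, because any date you then estimate will depend on your cutoff.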